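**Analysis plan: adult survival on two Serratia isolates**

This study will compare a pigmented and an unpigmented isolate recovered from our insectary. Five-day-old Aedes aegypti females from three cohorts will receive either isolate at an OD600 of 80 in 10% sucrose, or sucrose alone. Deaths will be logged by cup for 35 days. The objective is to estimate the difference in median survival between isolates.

The primary comparison will use cups given a separate sterile-water feeder throughout. Matched cups without water will be run for all treatments and reported separately.

Offering only the suspension adds water restriction to infection and may disproportionately shorten survival on the milder isolate, hiding perhaps a week of difference. Sucrose controls cannot correct this, as their food supplies clean water.

Because that magnitude is poorly established, we will calculate each treatment's median with water minus its median without, and test the isolate-by-water interaction in a survival model accounting for cup and cohort.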